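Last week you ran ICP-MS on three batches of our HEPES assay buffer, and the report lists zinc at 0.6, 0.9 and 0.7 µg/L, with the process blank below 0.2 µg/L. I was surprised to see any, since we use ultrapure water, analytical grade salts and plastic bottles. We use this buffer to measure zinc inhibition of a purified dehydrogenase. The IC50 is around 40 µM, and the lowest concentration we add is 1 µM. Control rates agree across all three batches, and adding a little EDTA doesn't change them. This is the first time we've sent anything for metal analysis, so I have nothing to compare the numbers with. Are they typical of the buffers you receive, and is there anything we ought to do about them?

Those levels are harmless for your assay, and you can keep using the buffer as it is. I'm an AI, so I didn't run your samples and have no client buffers to compare them with, but zinc below 1 µg/L is low for a buffer made with ordinary reagents. The facility that issued the report can tell you how it compares with their other samples.

Your readings convert to about 9, 14 and 11 nM. The highest is 1.4% of your lowest addition and roughly 3,000 times below the IC50, so correcting for it would make no practical difference to the fit. Your controls say the same thing: the batches give matching rates, and EDTA would have raised them if background zinc were inhibiting the enzyme appreciably.

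Finding a trace is expected. Analytical grade salts and HEPES contain small amounts of metals, and plastics, gloves and dust can add more. The readings are above the process blank, so the zinc is probably real, and ICP-MS is simply sensitive enough to see it.

I wouldn't track down the source or treat the buffer with Chelex, which would only become worthwhile if you started working with nanomolar zinc. Keep EDTA out of the titrations themselves, where it would bind the zinc you add. For your methods, one sentence will do: "Background zinc in the assay buffer was 9 to 14 nM by ICP-MS (three batches), and concentrations are reported as added zinc."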